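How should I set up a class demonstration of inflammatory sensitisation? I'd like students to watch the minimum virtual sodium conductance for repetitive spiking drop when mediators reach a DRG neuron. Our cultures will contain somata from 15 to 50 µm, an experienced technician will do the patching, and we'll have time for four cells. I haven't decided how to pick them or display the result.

Best answer: With a technician patching, you needn't fret about beginners losing seals. Your constraint is that the change must be visible in very few examples, and that takes examples which begin well away from where the treatment will leave them. Otherwise ordinary scatter hides the movement.

For a lesson on pain you'd naturally reach for small nociceptors, but they are almost at their tipping point already. The class would see a fall of perhaps 10–30%, and might leave believing that mediators do nothing.

Pick transiently spiking cells above 30 µm, where the fall is typically 45–65%. Before and during mediators, reset to −65 mV and add conductance until a two-second step at rheobase gives more than three spikes, finding rheobase afresh as you go. Plot each cell's pair of thresholds in nS/pF on a linear axis, and have students subtract them. A cell that fires repetitively with mediators alone goes on the plot at zero.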